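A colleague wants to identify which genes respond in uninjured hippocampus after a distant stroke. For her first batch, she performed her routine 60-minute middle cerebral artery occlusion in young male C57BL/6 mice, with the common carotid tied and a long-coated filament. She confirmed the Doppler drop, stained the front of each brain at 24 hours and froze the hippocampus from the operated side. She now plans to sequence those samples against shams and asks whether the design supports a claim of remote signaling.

Keep the common carotid open during occlusion, because the claim requires a hippocampus that retained its blood supply. In roughly half of this strain, the posterior cerebral artery has no basilar feed. A carotid tie can then infarct the hippocampus and thalamus, approximately doubling the total lesion. Her supposed remote response could be direct ischemic injury, which neither frontal slices nor middle cerebral Doppler would exclude.

She should repeat the surgery through the external carotid stump, leaving the common and internal carotids unobstructed by ties or clips. The coating should be 1.5 mm long, since a longer one can seal the posterior artery's origin. A pterygopalatine tie, released on filament withdrawal, is also needed to suppress collateral flow. She should look for a flow reduction exceeding 80%.

This approach has limited support and has not worked equally well everywhere. She should test it with posterior histology first, then keep a hippocampal and thalamic section from every sequenced animal. The existing frozen samples cannot be assumed uninjured and should not carry the claim.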